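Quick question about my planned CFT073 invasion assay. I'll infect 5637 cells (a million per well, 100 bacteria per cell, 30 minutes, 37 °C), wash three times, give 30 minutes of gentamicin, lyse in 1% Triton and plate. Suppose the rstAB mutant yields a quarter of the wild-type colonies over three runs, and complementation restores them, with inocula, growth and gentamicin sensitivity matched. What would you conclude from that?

A colony in this assay comes from a bacterium that stayed with the monolayer through washing, escaped gentamicin, survived lysis and grew on agar. A fourfold deficit could in principle arise at any of those steps.

Triton deserves a look because it contacts the bacteria as well as the host cells, and a regulatory mutant could have an altered envelope. Complementation would correct that too. However, the detergent would have to kill about three quarters of the mutant while sparing the wild type. E. coli normally tolerates brief exposure to 1% Triton well, and nothing here suggests the severe outer membrane defect needed. Normal growth and gentamicin sensitivity offer some further reassurance, so this explanation is unlikely.

Gentamicin can enter damaged host cells, and CFT073 makes a haemolysin that can permeabilize or detach them. To create this result, the mutant would have to be considerably more cytotoxic than the wild type within about an hour, and there is no particular reason to expect that. The short antibiotic treatment might leave a few extracellular survivors, or some drug might carry over to the plates, but matched sensitivity makes a fourfold bias from either unlikely, given a normal killing dose and a rinse before lysis.

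The washes remove loosely attached bacteria, and attachment precedes entry. A mutant that adheres poorly, perhaps through reduced type 1 fimbriation, could easily give the whole deficit. That would be a mechanism for reduced invasion, and would leave the finding intact.

The reasonable conclusion is that RstAB promotes CFT073 invasion of 5637 cells, with its loss reducing recoverable intracellular bacteria about fourfold. Complementation ties the defect to rstAB, and the short assay leaves little time for differences in intracellular replication. Counting total cell-associated bacteria in parallel wells without gentamicin would show whether the defect lies in attachment or in entry itself.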